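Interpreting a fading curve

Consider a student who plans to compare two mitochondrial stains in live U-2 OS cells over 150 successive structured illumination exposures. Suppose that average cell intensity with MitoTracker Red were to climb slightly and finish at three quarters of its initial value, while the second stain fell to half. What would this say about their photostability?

It would show only that the first cells kept more of their total fluorescence. Under such imaging, MitoTracker Red loaded at 0.5 μM appears in the endoplasmic reticulum, which the cell average includes. Its mitochondria may be fading as quickly as those with the second stain.

The student should measure mean intensity within mitochondria at every exposure, using masks checked to include faint tubules and exclude reticulum, and draw both curves together. Misplaced signal and swelling are scored separately. When the curves diverge, the mitochondrial curve decides which stain ranks higher.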